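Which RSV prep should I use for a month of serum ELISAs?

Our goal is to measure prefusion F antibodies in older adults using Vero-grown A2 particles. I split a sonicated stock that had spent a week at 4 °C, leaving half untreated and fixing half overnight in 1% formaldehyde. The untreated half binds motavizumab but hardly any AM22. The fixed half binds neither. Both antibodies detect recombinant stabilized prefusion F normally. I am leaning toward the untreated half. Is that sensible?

Best answer: Patterns like yours arise because F on virions refolds spontaneously and permanently. Sonication can leave little prefusion F, and three refrigerated days remove nearly all of it, although motavizumab still binds. Heavy fixation then likely ruined both epitopes. Neither half is suitable.

Start again, sampling from around 60 hours after infection. Scrape and clarify cold without sonicating. Titrate immediately beside your standard, using a capture antibody that blocks neither detector. For each detector, pick a linear-range absorbance and multiply the standard concentration giving it by the sample dilution factor giving it. Divide the AM22 result by the motavizumab result, and harvest when this ratio is highest.

Unfixed virus must be used that day. For a month's work, fix it fresh for 12–24 hours at room temperature, testing roughly 0.016–0.18% formaldehyde (actual formaldehyde, not formalin) beside an untreated control. That window comes from one laboratory, so choose the middle of your own, requiring a high ratio and retained total F. Dialyze into 550 mM sodium chloride, store at −80 °C, verify inactivation separately and recheck aliquots during the month.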